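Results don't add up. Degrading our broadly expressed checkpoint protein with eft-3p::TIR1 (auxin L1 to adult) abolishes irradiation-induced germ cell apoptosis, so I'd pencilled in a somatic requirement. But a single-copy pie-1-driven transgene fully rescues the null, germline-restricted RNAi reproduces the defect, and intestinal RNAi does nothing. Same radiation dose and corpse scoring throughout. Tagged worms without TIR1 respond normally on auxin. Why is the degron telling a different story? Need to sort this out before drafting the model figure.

The degron is probably telling the same story, because eft-3p::TIR1 isn't reliably soma-restricted and can deplete proteins in the germline. Your rescue and RNAi both point to a germline requirement, and auxin from L1 gives even weak TIR1 activity days to work. Germline depletion by this driver varies between labs, so confirm it for your protein.

The quickest check is to image or immunostain the tagged protein in dissected gonads, with and without auxin, concentrating on late pachytene. Use tagged worms without TIR1 as the reference, since TIR1 can degrade some protein without auxin. Germline loss undermines the somatic interpretation, even if you can't see TIR1 itself.

The decisive test is to cross your pie-1 transgene, provided it has no degron, into the degron strain. If apoptosis returns on auxin, germline depletion was the cause. A germline driver such as sun-1p::TIR1 should also reproduce the defect.

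If germline protein is intact and the transgene doesn't rescue, consider two alternatives:

- TIR1 plus auxin may have an effect of its own, which your no-TIR1 control doesn't cover. Test the TIR1 strain without the tag.
- Prolonged depletion may delay development or shrink the pachytene region. Check gonad stage and size, then repeat with auxin from late L4.

I'd draft the figure with the protein acting in the germline, and leave out a somatic role unless somatic depletion causes the defect while germline protein is measurably preserved.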